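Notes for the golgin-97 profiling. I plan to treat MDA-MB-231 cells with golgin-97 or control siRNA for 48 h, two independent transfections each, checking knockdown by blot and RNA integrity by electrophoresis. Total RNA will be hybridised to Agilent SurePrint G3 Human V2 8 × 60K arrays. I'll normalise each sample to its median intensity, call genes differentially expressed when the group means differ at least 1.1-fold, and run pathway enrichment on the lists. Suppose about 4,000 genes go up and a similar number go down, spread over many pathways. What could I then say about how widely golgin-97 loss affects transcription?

I need to work out how many genes this rule would call if golgin-97 did nothing. A 1.1-fold change is only about 0.14 on the log2 scale. With two samples per group, the standard deviation of the difference between means equals that of a single sample. If that is roughly 0.10 to 0.15, which is plausible for independent transfections on arrays and optimistic for dim probes, about 17 to 36% of unchanged probes will cross the threshold. Across tens of thousands of genes, that means many thousands of calls, split about equally between up and down. This is just the supposed result. For chance calls to be negligible, the variation would have to be below roughly 0.05 across the intensity range, which I wouldn't expect.

Median normalisation doesn't rescue this, because it corrects overall brightness but leaves probe noise and intensity-dependent distortions. Nor would the spread of pathways reassure me. Long lists touch almost every pathway, and small culture differences move related genes together, which can even produce significant enrichment. The blot and RNA checks establish knockdown and sample quality, but say nothing about these false calls.

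I could check directly by regrouping the four arrays so that each group contains one control and one knockdown. If the same rule again gives thousands of genes, the original count mostly reflects background variation.

So I could not say that golgin-97 loss affects transcription widely. Real changes may be in the lists, but 8,000 calls would be compatible with very few. I would filter out probes near background, use a moderated test with false discovery rate control, and treat large, consistent changes as candidates. To estimate breadth, I would use at least four transfections per group and a second siRNA, since off-target effects also shift many transcripts slightly, and describe the findings as changes in RNA abundance.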